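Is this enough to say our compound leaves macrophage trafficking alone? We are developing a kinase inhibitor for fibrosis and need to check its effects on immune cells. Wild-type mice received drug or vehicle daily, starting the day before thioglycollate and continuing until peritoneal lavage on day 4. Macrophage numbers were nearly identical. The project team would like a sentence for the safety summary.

Your dosing covered the whole period in which cells were entering and leaving the cavity. At steady state, the population equals influx divided by the per-cell loss rate, so a drug that halved both would appear inactive. Nobody knows how common such cancellation is, but you can check movement more directly.

Repeat the regimen, and on day 4 randomize both dosing groups to an intraperitoneal challenge with PBS or LPS (1.25 µg in 250 µL). Collect live macrophage counts four hours afterward. Within each group, divide the geometric mean after LPS by that after PBS. Then divide the drug ratio by the vehicle ratio, taking the confidence interval from the drug-by-challenge interaction on log counts. A quotient above 1 suggests hindered exit, provided LPS clearly depleted the vehicle group.

Even if that looks unremarkable, put unchallenged macrophages through an 18-hour transwell assay with and without MCP-1, maintaining drug exposure. Check viability and LPS-induced cytokines too, since a kinase inhibitor might blunt LPS sensing. Your sentence needs both migration assays to meet preset equivalence limits.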